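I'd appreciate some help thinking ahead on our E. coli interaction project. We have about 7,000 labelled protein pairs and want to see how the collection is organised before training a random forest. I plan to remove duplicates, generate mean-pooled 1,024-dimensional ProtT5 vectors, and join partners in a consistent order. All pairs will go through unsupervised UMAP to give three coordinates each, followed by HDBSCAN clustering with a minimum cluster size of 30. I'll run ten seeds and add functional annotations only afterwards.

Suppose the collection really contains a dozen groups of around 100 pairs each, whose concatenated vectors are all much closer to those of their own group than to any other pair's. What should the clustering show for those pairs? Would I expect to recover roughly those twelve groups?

The useful detail is that your groups of about 100 are much larger than UMAP's usual neighbourhood of 15 points. UMAP finds those neighbours in the original 2,048-dimensional space, before reducing anything. With the separation you describe, essentially every neighbour of a group member will belong to the same group, so each group enters the layout as a nearly isolated piece of the graph.

Could squeezing that graph into three coordinates scramble which pairs lie together? It will distort distances within groups and the spacing between them. To change your answer, though, it would have to merge whole groups or tear them apart. Here, many links hold each group together, almost none pull different groups towards one another, and three dimensions leave ample room for twelve islands. Extra dimensions would be unlikely to change their membership.

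So yes, expect roughly those twelve groups, each appearing as a compact HDBSCAN cluster of around 100 pairs, comfortably above your minimum of 30. A few edge members may be labelled as noise, and a group with strong internal structure might occasionally split. Across the ten seeds, the islands will move and their labels will change, but membership should stay nearly constant. The other 5,800 or so pairs may form further clusters or be left as noise, so the total can exceed twelve. Your annotations can then show what each recovered group has in common.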